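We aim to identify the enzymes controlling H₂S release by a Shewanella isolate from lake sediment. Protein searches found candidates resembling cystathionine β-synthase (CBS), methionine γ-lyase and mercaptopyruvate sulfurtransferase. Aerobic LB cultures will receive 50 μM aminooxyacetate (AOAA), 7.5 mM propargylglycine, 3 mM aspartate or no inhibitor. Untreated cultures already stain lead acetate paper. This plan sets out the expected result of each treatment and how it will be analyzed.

First, establish from its annotated reaction whether the CBS candidate makes or consumes sulfide. Strong bacterial hits are often CysK or CysM, which join sulfide to O-acetylserine using pyridoxal phosphate, the cofactor AOAA attacks. If ours is one of these, we predict darker strips with AOAA while another enzyme keeps producing, despite the low dose and rich broth. Matching the drug to its nominal target would give the wrong direction.

Propargylglycine should sharply reduce staining if the γ-lyase dominates, in which case aspartate should change little.

We will expose 2% lead acetate strips for about 20 hours, keeping controls pale enough to reveal increases. Methylene blue values will be divided by cell density and compared with untreated cultures in two-sided tests. Active inhibitors will be titrated, since more AOAA may also block the γ-lyase.

The predicted rise rests on one species and an inferred target. We will therefore test whether deleting cysK raises release, complementation reverses it, and AOAA adds little in the mutant. A true sulfide-producing CBS could instead give a decrease.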